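Does a green cell mean a repaired cell? Gene editors often insert a corrective sequence beside a fluorescent reporter with its own promoter. Many cells can glow while making almost none of the needed protein, possibly because that promoter suppresses the native one. The signal proves arrival, and success takes more than arrival.

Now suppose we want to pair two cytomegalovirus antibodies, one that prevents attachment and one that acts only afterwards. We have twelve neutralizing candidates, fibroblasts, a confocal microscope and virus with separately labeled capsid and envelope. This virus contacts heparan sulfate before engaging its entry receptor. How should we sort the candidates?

Our process has stages too, and any test that stops at arrival will overlook failures further along. You might reach for the customary binding assay on ice. But a particle on a cold cell resembles the green glow: it is there, probably just tethered, and may never take firm hold. We could file an attachment blocker as late-acting and pair it with another of its own kind.

Unchanged cold binding cannot clear an antibody of affecting attachment. An inhibitor can pass that test and still halve particles per cell at 37°C, though we don't know how commonly. So split each mixture between ice and 37°C. Give the warm cells virus for 20 minutes, then medium with the same antibody for 100. Count every particle, inside or out, and separately score capsids that have shed their envelope. Choose your late-acting partner from those that preserve both binding counts but reduce the penetrated fraction.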